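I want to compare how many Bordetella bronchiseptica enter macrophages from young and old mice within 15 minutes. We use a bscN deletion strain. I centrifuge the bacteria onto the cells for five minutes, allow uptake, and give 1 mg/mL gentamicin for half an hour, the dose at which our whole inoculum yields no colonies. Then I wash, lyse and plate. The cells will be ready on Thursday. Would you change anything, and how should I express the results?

Your colonies come from bacteria sheltered behind intact macrophage membranes while gentamicin kills the rest. With cytotoxic Bordetella, centrifugation speeds membrane damage, so the drug gets inside and uptake looks falsely low. Deleting bscN disables the type III secretion responsible for that rapid damage, so you have no need to give up the spin, which usefully synchronizes your short infection. Your dose already clears the inoculum. Go ahead on Thursday, spin both groups identically, and report 100 × recovered bacteria / added bacteria, with each mouse as one replicate.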